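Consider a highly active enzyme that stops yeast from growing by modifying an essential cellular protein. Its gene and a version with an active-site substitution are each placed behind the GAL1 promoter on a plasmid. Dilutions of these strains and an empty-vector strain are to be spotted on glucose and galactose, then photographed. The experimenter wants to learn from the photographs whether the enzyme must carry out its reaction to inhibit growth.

The telling detail is the enzyme's potency: each molecule modifies many targets, so even the trace made under glucose repression may matter.

Suppose growth fails when abundance E times specific activity a exceeds a threshold T. A mutant retaining a fraction r of that activity fails when Ear exceeds T. At equal abundance, the strains therefore differ only when

T/a < E < T/(ar).

A large a moves this window toward low expression. Glucose leak may fall inside it, while galactose, which raises E by orders of magnitude, overshoots and stops both strains. Scoring galactose alone would then make catalysis appear irrelevant. The procedure follows from this.

1. Since leak can select suppressors, keep fresh transformants and precultures in selective glucose. Avoid raffinose, which relieves repression, and record small or scarce wild-type colonies.
2. Since glucose growth cannot verify loading, match independent transformants at an OD600 of 1.0.
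3. Spot 4 µL of fivefold dilutions of all three strains on both selective media. Incubate at 30°C for three to five days.
4. Compare wild type with mutant, glucose first, referring to each plate's vector. A displacement of k steps represents about 5^k-fold.
5. Conclude from the plate inside the window. Inhibition of wild type alone on glucose supports catalytic dependence even if both fail on galactose. If both grow normally on glucose, read galactose. If both then fail there, the result is inconclusive and calls for a titratable promoter. If both fail on glucose, lower copy number or promoter strength.
6. Confirm mutant protein after brief induction. Measure residual activity in vitro, or add a second active-site substitution. Restored galactose growth at similar abundance would implicate residual catalysis.

The supporting evidence is narrow and qualitative, with leak and residual activity inferred. Abundant mutant protein could also inhibit growth noncatalytically, and weaker enzymes may separate only on galactose, so always run both plates.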